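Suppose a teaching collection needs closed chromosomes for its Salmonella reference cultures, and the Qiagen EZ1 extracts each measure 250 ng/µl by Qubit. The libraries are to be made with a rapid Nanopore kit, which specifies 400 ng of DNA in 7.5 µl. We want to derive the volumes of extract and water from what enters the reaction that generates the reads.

Reads come from DNA tagged by a transposase. Delivering mass m from an extract of concentration c also exposes that enzyme to an eluate volume V = m/c. Hands-on experience, though no documented comparison, shows that EZ1 eluate inhibits the preparation when V exceeds 2 µl. For m = 400 ng, this happens when c is below 200 ng/µl.

Here c is 250 ng/µl, so V = 400/250 = 1.6 µl. The full mass fits within that volume, whichever component does the inhibiting. Follow the standard recipe, using 1.6 µl of extract and 5.9 µl of water.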